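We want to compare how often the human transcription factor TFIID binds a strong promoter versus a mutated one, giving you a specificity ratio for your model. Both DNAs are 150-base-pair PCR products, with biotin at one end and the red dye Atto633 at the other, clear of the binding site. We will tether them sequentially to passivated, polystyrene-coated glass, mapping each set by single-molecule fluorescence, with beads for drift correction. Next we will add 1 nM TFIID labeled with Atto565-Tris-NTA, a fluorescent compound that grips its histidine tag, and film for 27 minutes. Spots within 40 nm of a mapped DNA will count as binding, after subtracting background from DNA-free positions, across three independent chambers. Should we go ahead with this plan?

A specificity ratio is most sensitive to errors in its denominator. If true binding is 100 events on the strong promoter and 2 on the mutant, ten spurious events on each turn a fiftyfold preference into about ninefold. Random sticking to the surface should not do this, since DNA-free positions measure it, and beads handle drift. Tris-NTA is noncovalent and may release some TFIID during 27 minutes, but unlabeled protein lowers arrival counts on both DNAs proportionally, so that loss largely cancels.

Background that occurs only where DNA sits would escape the subtraction, and every such position also carries Atto633. This dye is positively charged and fairly hydrophobic, so it could weakly attract a large protein complex or the Atto565 probe. Placing it clear of the promoter prevents obstruction but does not prevent it from acting as a second binding site. At 0.34 nm per base pair, the DNA is only 51 nm long and pivots about its tether, so binding at the dye and at the promoter would both fall within the 40 nm cutoff.

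The dye also need not remain purely red. Illumination can convert a fraction of far-red dye molecules into products that emit at shorter wavelengths, where they could resemble Atto565. Mapping and prolonged filming provide the light, and any converted molecule would appear exactly on a mapped DNA. With TFIID at only 1 nM, real mutant events may be rare enough for either dye effect to rival them. Three chambers would simply repeat the error.

There is thus a credible, though far from certain, risk that the DNA label will pull the ratio toward one, and two checks should precede its use in the model. Run a chamber with the probe but no TFIID under identical illumination, to count false spots at DNA positions. Then repeat the comparison with a chemically different, hydrophilic DNA dye. A clean blank and an unchanged ratio would justify using the number from the original design.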